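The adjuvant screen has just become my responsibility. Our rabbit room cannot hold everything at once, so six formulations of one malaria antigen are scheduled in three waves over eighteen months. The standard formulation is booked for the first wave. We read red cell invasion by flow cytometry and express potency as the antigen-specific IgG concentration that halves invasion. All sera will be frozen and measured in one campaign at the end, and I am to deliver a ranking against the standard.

A single cytometry campaign handles measurement drift, but later formulations would still be compared with rabbits from another cohort. An identical vaccine can give two- to threefold different potency per microgram of specific IgG between cohorts. That difference is already in the serum, whichever instrument reads it, and it could reorder my ranking. The evidence is sparse, and I cannot assume that matching breed and schedule prevents it.

I will therefore repeat the standard regimen in every wave, even if that means adding a wave. Each delivery gets randomized among its candidates, the standard and negative controls, with equal intervals from final dose to bleed. After fitting one EC50 per rabbit, I will divide each candidate's geometric mean by that of its own wave's standard and report the confidence interval.

I will also measure the first wave's standard sera early and again at the end. A change would suggest drift or storage damage. If they hold steady while the standard groups differ across waves, I will suspect cohort or vaccine-lot effects.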